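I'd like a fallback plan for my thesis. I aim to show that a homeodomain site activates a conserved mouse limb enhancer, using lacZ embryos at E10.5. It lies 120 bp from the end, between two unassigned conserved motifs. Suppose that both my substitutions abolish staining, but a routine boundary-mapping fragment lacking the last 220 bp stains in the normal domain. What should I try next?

Those manipulations differ in scope, since one changes a single component and the other takes away its companions too. When components interact, both results can be right. A defective one may inhibit the whole, or a positive and a negative influence may disappear together.

Your substitutions might therefore be disabling a wider complex, which would exaggerate the site's importance. Or one unassigned motif might bind a repressor, so that the fragment hides a real activator. More substitutions wouldn't separate these possibilities, because several can silence an enhancer that tolerates the deletion.

You could no longer call the input indispensable for reporter expression. Go back to the full enhancer and invert 50–80 bp around the site, once with a substitution and once without. Repeat with other breakpoints to control for new junctions. If the unmutated inversion works and the mutant regains staining, local disruption is supported. Such rescue is known for only one site, so don't count on it.

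Before giving up on your activator, and especially if there is no rescue, mutate each unassigned motif alone and with the homeodomain substitution. Stronger staining in a single mutant, or its return in a double, would suggest a repressor that your site normally counters.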